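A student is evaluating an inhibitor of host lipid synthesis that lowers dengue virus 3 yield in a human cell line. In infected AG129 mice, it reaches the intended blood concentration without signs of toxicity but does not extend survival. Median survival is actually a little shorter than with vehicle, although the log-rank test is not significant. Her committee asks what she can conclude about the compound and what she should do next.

**Question 1. Has she shown that the inhibitor is useless or harmful?**

She has shown neither. AG129 mice cannot respond to type I or II interferon. A drug acting on the host may require those responses even though its target lies in lipid metabolism, so this strain could hide its entire benefit. A small, nonsignificant survival difference does not establish harm. Demonstrated toxicity or significantly worse disease would still count against it.

**Question 2. Which experiment should come first, and how is it read?**

She should infect bone marrow-derived macrophages from AG129 and wild-type mice under identical conditions, giving each vehicle or nontoxic drug concentrations, and measure viral RNA and infectious titer. Wild-type cells must produce enough virus for a decrease to be visible. Because baseline growth can differ, she calculates log10(vehicle titer / treated titer) separately for each strain and tests the genotype-by-treatment interaction on log titers.

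If only wild-type cells respond, the mouse result is inconclusive and the decision waits. If both respond, failure at adequate exposure is more believable. If neither responds, the original effect may be restricted to certain cell types.

**Question 3. What follows if only wild-type cells respond?**

The strains may also differ in genetic background, so she should confirm the cause with interferon receptor blockade or background-matched knockouts. This matters because the general evidence for such dependence is suggestive rather than conclusive.

Next, she should seek efficacy in primary human cells, since ordinary mice clear dengue quickly. Protection against another virus in immunocompetent mice would support the regimen without establishing dengue efficacy.

Finally, she should try reversing the mechanism by supplying the depleted lipid. A lipid-only group is needed because a reversing agent may itself protect and obscure the reversal. Meanwhile, she reports the inhibitor as unresolved in vivo, which warrants more testing but not advancement.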